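A working figure carries the properties of the cases that produced it. Fine copper powder, used to remove sulfur from extracts, degrades certain pesticides. Expecting equal damage from coarse, rinsed granules greatly overstates the loss, probably because granules expose less surface.

Likewise, a warming chamber set to bring C57BL/6J mice to fever temperature overheats C58/J mice, possibly because their hyperactivity adds heat. Both expectations assume that the new case behaves like the old.

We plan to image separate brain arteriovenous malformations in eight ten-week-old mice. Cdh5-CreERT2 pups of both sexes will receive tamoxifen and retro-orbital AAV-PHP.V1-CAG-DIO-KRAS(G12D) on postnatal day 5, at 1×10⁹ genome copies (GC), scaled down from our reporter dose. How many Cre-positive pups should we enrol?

Enrolment depends on a dose inherited from another task, and inherited figures lean towards their source. Reporter delivery corresponds to the powder or the familiar strain. It must reach many cells, whereas sparse lesions probably need only rare initiating events. This dose gives nearly 60 lesions per brain and reduces survival, so extra pups would not rescue the design.

Choose the dose from the lesion count. About 3×10⁷ GC gives roughly two lesions and allows adulthood. Evidence is limited, so pilot your lot at 1×10⁷, 3×10⁷ and 1×10⁸ GC. Assuming Poisson counts, about 85% of brains will have a lesion. With an assumed 80% survival, enrol 8/(0.85 × 0.8), or about 12 pups, plus a margin.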